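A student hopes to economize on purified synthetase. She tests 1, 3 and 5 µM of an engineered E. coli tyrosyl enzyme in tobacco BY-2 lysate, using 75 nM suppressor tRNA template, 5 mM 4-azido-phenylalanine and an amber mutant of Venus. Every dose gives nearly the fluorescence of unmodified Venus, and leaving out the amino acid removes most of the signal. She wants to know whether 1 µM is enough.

Her dose series has no zero, and this azide can support suppression in BY-2 without added synthetase.

**Question 1. Has she shown that the enzyme is in excess?**

No, she has not even shown that it is active. Host synthetases probably charge the same tRNA with the analogue, which could explain both the plateau and the amino acid requirement. This explanation comes from a little fluorescence evidence, so she must test her own extract.

**Question 2. What should she run and calculate?**

She should repeat the series in replicate, adding 0 µM enzyme with everything else unchanged. After subtracting a template-free blank, she calculates (C − H)/R, where C is the reading at a given dose, H is the zero-dose reading and R is unmodified Venus. Only a repeatable rise above H demonstrates an enzyme contribution.

**Question 3. What if zero enzyme is just as bright?**

The preparation may be dead, or the host may leave no room for improvement. She should lower the tRNA template or analogue and redo the whole series, zero included.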